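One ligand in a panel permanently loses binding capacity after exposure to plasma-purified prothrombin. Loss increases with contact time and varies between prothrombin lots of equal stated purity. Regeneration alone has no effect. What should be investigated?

Investigate trace protease contamination first. Plasma-derived prothrombin can carry thrombin, factor Xa or other proteases at levels invisible on a purity gel, and cleavage of one susceptible ligand would explain both the time and lot dependence.

The quickest test is to incubate the soluble ligand with good and bad lots, with and without inhibitors, then look for fragments by reducing SDS-PAGE or western blot. Include each protein alone.

- Protection by hirudin identifies thrombin activity, while protection by rivaroxaban points to factor Xa.
- Protection only by a broader inhibitor, such as 1 mM AEBSF, suggests another serine protease.
- Chromogenic thrombin and Xa assays will show whether activity tracks the damage across lots. Activity that rises during incubation suggests ongoing prothrombin activation.

If this is confirmed, pretreat the stock with about 10 µM PPACK for thrombin. For Xa, try 125 µM EGR chloromethyl ketone (GGACK) for 30 minutes on ice. Both act covalently, so you can then dialyze or desalt. Check that the activity is gone, and use the treated stock for the whole panel to keep the comparison fair. Use a fresh surface, the cleanest lot, cold aliquots and short contact times. Benzamidine resin cleanup or recombinant prothrombin are the fallbacks, and mapping the cut by mass spectrometry may let you remove the site.

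If the ligand stays intact, look for aggregates or a contaminant that resists regeneration. These usually raise the baseline, whereas cleavage tends to lower it or leave it unchanged. In that case, repurify by size exclusion and revisit regeneration.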